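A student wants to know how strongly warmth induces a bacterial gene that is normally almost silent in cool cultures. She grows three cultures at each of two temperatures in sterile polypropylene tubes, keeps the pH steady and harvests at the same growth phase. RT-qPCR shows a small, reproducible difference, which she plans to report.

1. What is the usual calculation, and where can it fail? One divides warm expression by cool expression, assuming that the cool culture is uninduced. If plastic activates the gene, the ratio understates induction.

2. Could that matter much? Yes. Certain tubes lift baseline *Rhodococcus equi* vapA transcript dozens of times over, although other genes need their own check.

3. What should she do? She should grow starters and references in glass, then compare several plastic tubes per lot under identical cool conditions. Lots differ, so each must match glass within replicate scatter.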